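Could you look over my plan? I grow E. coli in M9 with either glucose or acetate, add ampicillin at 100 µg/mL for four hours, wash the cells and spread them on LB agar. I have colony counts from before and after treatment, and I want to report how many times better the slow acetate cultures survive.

Recount in liquid first. LB plates can miss damaged survivors of fast growth, possibly by tens of times, while counting slow cultures well. That would exaggerate acetate's protection.

Before and after treatment, wash each culture and make at least three tenfold dilution series, out to sterility, in its own drug-free M9 medium. Incubate until no more wells turn cloudy, allowing about a week for acetate. Read concentrations from a most probable number table and divide after by before. Plate the same suspensions too, and trust colonies only for conditions where both counts agree.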